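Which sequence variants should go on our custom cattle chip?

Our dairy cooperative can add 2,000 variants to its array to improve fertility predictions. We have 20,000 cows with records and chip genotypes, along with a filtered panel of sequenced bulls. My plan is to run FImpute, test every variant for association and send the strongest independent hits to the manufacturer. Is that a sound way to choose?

Your ranking depends on local imputation quality, so settle that first. Where sequence variants pile up and the chip has few markers, FImpute may return poor genotypes or abandon the entire chromosome. You could miss real signals and pay for misleading ones.

Before making input files, count both variant sets in non-overlapping megabase windows. Flag those with few chip markers relative to the chromosome median, especially where sequence variants are also in excess. This is a warning sign with no proven cutoff. If a chromosome fails, drop its most extreme block from the bull genotypes, cow genotypes and map, renumber, and rerun. Other flagged blocks can stay.

Next, withhold a fifth of the sequenced bulls of your breed at a time, mask them to chip density and impute them. Average the correlation with their real genotypes within each window, because a chromosome-wide figure conceals bad patches. Don't spend chip positions on hits from windows below about 0.7 without confirming them by direct genotyping. Tell the cooperative that dropped intervals were never tested and may still affect fertility.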